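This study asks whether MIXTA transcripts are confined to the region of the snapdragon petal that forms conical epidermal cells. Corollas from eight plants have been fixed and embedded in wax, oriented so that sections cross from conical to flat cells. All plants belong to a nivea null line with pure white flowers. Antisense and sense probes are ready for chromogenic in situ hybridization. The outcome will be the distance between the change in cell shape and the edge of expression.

Magenta and yellow patterns can remain in snapdragon tissue as far as the wax section, and are then lost in dewaxing and subsequent processing. When expression is to be compared with colour, sections should therefore be photographed while still in wax. These white petals have no such pattern to lose. Our reference is cell shape, which remains visible beside the signal, so we will follow the standard procedure with one round of imaging.

Sections will be mounted, dewaxed, hybridized and developed, with neighbouring sections receiving the sense probe. Finished slides will be photographed under constant brightfield settings. We will exclude fields where the epidermis is torn or cut too obliquely to judge its profile.

One scorer will mark the last conical cell, using a shape criterion agreed beforehand. Another will mark the last cell stained above the sense background. We will count the cells between these marks, taking expression beyond the conical region as positive. Counts will be averaged within each plant, and we will report the mean and confidence interval across plants.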